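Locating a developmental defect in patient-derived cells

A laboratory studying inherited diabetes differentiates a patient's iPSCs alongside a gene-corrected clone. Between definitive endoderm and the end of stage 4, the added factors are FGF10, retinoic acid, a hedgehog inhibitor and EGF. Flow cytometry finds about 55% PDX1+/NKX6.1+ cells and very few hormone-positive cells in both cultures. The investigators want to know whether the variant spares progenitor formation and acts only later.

The customary reading is that equal double-positive percentages indicate equally sound progenitors. However, when BMP signaling is left uninhibited, as here, these very cells can carry an intestinal program associated with poor endocrine differentiation. Either clone could be affected, however few hormone-positive cells it contains.

Add CDX2 to the same staining tube, setting its gate on definitive endoderm. Plot it against NKX6.1 and calculate for each clone:

CDX2+ share = PDX1+/NKX6.1+/CDX2+ cells ÷ all PDX1+/NKX6.1+ cells.

A large share is a warning, although it has no validated threshold and CDX2 is not a proven cause of failure. In that event, differentiate both clones with and without 50 ng/mL Noggin across stages 2–4, looking for reduced CDX2 with preserved double-positivity.

Then give all cultures an identical endocrine induction and compare C-peptide+/NKX6.1+ yields. This step is essential because similar marker profiles can conceal different potential. Sustained Noggin and brief early LDN193189 can both suppress CDX2, yet only the former should be expected to improve yield. Interpret the variant under conditions in which the corrected clone differentiates well.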